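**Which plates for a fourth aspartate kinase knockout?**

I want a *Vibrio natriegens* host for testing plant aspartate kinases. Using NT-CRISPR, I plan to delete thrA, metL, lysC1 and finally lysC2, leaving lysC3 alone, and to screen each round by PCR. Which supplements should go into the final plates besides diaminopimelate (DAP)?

Ordinarily you would feed, delete and complement afterwards, but that fourth deletion yields no mutants even with DAP, lysine, threonine, methionine and ectoine. LysC3 is no backup. The evidence is thin, covering one strain.

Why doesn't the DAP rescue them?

Nobody knows. It may not get in, or the fed mutants may grow too poorly to recover.

Attempt the lysC2 deletion side by side in cells carrying an active kinase gene and in empty-vector cells given DAP and those three amino acids. Complementing beforehand is unproven here, but try that route unless feeding gives PCR-confirmed, DAP-dependent mutants.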